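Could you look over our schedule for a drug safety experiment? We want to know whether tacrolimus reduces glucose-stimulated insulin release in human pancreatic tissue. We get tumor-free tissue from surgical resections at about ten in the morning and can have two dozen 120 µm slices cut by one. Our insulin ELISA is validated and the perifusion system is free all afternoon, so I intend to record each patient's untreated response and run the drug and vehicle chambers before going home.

Move all the measurements to the following day. Newly cut slices go through a spell of poor glucose responsiveness that an afternoon of washing does not seem to end. You would be looking for suppression in tissue that is already suppressed, and could misjudge the drug's effect.

1. Culture the slices for about 24 hours after cutting. This is the change that matters most. Use 35 mm dishes with a gas-permeable perfluorocarbon base, coated with collagen and fibronectin, because slices submerged in transwells can become hypoxic overnight.
2. Give each dish no more than three slices and 1 mL of BrainPhys containing 5.5 mM final glucose, 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials. Limit self-digestion with 100 µg/mL soybean trypsin inhibitor and 10 µg/mL each of aprotinin and chymostatin.
3. Keep the dishes humidified at 30 °C in atmospheric oxygen, and replace the medium every 8–12 hours.
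4. After the rest, shake the slices for 60–90 minutes at 37 °C in Krebs buffer with 3 mM glucose.
5. Put three or four slices in each chamber and flush with that warm buffer for 90 minutes at 100 µL/min.
6. Collect one-minute fractions through 3 mM glucose, 16.7 mM glucose, 3 mM glucose again and 30 mM KCl. Run drug and vehicle in parallel on equally rested slices.
7. Divide the insulin in each fraction by mean basal insulin to get the stimulation index, and compare areas under the curve within each patient.
8. Confirm that controls have steady basal release and clear glucose and KCl responses, which need not be biphasic. Examine absolute insulin as well, since basal leakage depresses the index.

Support for this timing is thin and comes from donor pancreas, and 24 hours may not be the optimum. With your first resection, test neighboring untreated slices on both days to see how much your surgical tissue recovers.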